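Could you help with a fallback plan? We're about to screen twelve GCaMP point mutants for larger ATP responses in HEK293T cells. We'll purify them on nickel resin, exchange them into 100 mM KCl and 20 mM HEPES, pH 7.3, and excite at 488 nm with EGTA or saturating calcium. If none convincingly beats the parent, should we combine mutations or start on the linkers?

Consider first what that disappointment would rest on: a test of each candidate apart from something that always accompanies it in use. Abilities that show only alongside a second input get underrated that way. Some harmless Vibrio strains, for example, barely take up DNA when one regulator is switched on, but do well when given a second, probably because their own supply is short.

Your absent input is magnesium, at roughly 0.5–1 mM free in cytosol. Unlike the bacterial regulator, it hinders performance, so the talent you'd overlook is resistance to it. You might start a new library with a winner already in your freezer.

I would remeasure the same twelve first. Millimolar Mg²⁺ can push up the calcium-free baseline severalfold while saturated fluorescence stays the same, and one changed residue can make a large difference to this. Read the parent and mutants at matched concentration, at both calcium extremes, with and without 1 mM free Mg²⁺, accounting for chelation. Rank by fold change with magnesium, remembering that gaps can shrink as well as grow. Take any leaders into cells with ionomycin and ATP before you order more primers.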